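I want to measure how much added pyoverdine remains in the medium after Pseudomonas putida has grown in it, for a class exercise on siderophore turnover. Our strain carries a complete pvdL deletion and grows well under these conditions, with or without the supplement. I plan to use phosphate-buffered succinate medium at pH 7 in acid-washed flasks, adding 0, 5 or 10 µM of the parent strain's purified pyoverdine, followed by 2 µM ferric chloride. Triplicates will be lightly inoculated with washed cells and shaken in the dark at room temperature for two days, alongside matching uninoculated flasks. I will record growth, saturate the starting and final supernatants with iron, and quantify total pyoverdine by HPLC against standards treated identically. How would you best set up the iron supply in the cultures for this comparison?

Pyoverdine binds ferric iron one to one and extremely tightly, so your supplemented flasks can hold all 2 µM in solution, leaving about 3 or 8 µM of the siderophore unloaded. Ferric iron readily precipitates in phosphate at pH 7, but you are adding the pyoverdine first, which gives it the chance to capture the iron before any precipitate ages.

In the flasks without pyoverdine, some iron will probably become ferric phosphate or hydroxide, so equal additions will not mean equal availability. That would complicate a claim about why pyoverdine affects growth. Your measurement, though, compares each supplemented culture with its own starting sample and matching uninoculated flask. The unsupplemented culture mainly shows whether anything else the cells release overlaps the HPLC peaks, and since the strain grows well there, it can do that job.

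Could the changing iron load look like turnover? The cells will remove iron from the complex, and free and loaded pyoverdine differ greatly in fluorescence and can separate on a column. Saturating samples and standards with iron puts them all in the same form, which removes that ambiguity. The pvdL deletion prevents new synthesis from hiding a loss, darkness limits photochemistry, and the uninoculated flasks account for spontaneous breakdown, evaporation and sticking to glass.

I would expect much of the pyoverdine to remain, because pseudomonads generally release its iron in the periplasm and export the siderophore for reuse. Even a billion cells per milliliter, each holding ten thousand molecules, would retain less than 0.02 µM. I am less sure how much might be modified or degraded over two days, but that is what your class will measure, and nearly complete recovery would be an instructive result.

Adding citrate or another chelator would introduce a second iron carrier without improving this measurement. I would keep the supply exactly as you propose, with 2 µM ferric chloride added after the pyoverdine, using the usual acidified stock.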